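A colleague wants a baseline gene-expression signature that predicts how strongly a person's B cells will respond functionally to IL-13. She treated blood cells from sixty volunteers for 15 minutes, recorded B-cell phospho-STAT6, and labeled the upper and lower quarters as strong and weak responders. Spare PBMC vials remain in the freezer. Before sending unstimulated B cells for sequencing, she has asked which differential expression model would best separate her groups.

The group labels need attention before the model does. People express different amounts of IL-13Rα1-LOR1a, a short-tailed receptor that supports STAT6 phosphorylation but opposes gene induction by the full-length form. Her strong group may therefore contain functionally weak donors, and any model would learn those mistaken labels.

She should return to all sixty volunteers, purify B cells by negative selection, and culture them with and without IL-13, starting at 20 ng/mL. After about 24 hours, she should stain for viability, CD19 and CD23. Each score is the percentage of live B cells expressing CD23 with cytokine minus the percentage in the parallel untreated culture. Day-zero staining cannot replace that control, since starting CD23 varies and soon declines.

She can then redraw the groups, confirm the extremes from another vial, and sequence those donors. Phosphorylation stays in the dataset as a secondary measurement. Evidence for the mismatch rests on few donors, and plotting the two readouts together will show how much it affects hers. The resulting signature would concern CD23 induction, without establishing anything about allergy risk.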